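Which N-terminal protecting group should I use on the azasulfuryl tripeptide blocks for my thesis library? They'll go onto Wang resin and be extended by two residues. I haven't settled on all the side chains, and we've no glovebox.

I'd use Alloc, assuming you'll add side chains by alkylating azasulfurylglycine. It survives piperidine and strong bases such as BTPP, and comes off without cleaving Wang.

Unsubstituted blocks can fragment on activation, attaching only their N-terminal residue. Either alkylate before coupling, or protect the sulfonyl-bound hydrazide nitrogen with Fmoc-OSu before freeing the acid. To choose side chains later, couple that protected block to preloaded Wang with DIC/HOBt, cap, remove Fmoc and alkylate. Avoid hydroxide, which can cleave Wang's ester.

Alloc removal needs no glovebox:

1. Swell the resin in nitrogen-sparged dichloromethane.
2. Add phenylsilane (20 equivalents) and tetrakis(triphenylphosphine)palladium (0.1 to 0.2 equivalents), which should be bright yellow.
3. Shake for 30 minutes in the dark, then repeat with fresh reagents.
4. Wash with 0.5% sodium diethyldithiocarbamate in DMF, check a test cleavage, and extend with Fmoc residues.

N-terminal Fmoc is simpler for already substituted blocks that never meet strong base, and safer with palladium-sensitive side chains such as propargyl. Avoid Boc, since TFA also cleaves Wang. Take one block through first, checking by LCMS.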